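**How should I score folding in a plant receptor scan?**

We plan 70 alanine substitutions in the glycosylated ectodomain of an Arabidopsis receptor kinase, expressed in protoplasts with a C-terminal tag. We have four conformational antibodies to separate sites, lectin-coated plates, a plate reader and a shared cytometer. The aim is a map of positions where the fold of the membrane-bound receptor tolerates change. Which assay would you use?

**Best answer**

Your claim concerns a protein in a membrane, and one of your options takes it out before measuring it. Preparation can change what a probe sees, perhaps by exposing sites or by keeping only some molecules, so a pass may hold only for the prepared material.

On your plates, that preparation would be detergent lysis and lectin capture. A membrane glycoprotein can show far fewer apparently misfolded mutants that way than by staining cells. Nobody has established why, and for a plant receptor it is only a suspicion, but you could end up mapping a fragile stretch as tolerant.

Binding in a lysate ELISA can't establish tolerance alone, so use both instruments. Titrate antibodies and lysate into the linear range on wild type, subtract mock, and set aside mutants with tag signal below about 40% of wild type. Flag those with all four antibodies below 50%. Apply the same rule to fixed, permeabilized protoplasts by flow cytometry, including every mutant that passed on plates, and reserve "tolerant" for positions that retain binding in both.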